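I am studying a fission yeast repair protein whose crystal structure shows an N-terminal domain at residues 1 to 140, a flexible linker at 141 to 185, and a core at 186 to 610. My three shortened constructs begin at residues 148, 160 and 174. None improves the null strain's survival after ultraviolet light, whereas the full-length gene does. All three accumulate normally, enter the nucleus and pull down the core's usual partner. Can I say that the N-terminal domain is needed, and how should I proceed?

Yes, that is the appropriate reading. A series of inactive truncations can mislead when the cuts fall inside a folded region, because the leftover piece may disable an otherwise working protein. Your domain ends at residue 140, and all three constructs start in the linker. None retains any of the domain or cuts into the core. You have already tested the core alone at several endpoints, and its partner binding is good evidence that it folds.

You can go on with ordinary mapping.

1. Repeat the survival assay over a range of doses with independent transformants, including full-length and empty-vector controls in each run.
2. Calculate survival as the colony count after irradiation divided by the count without irradiation, correcting for dilution. At a dose that separates the controls well, express rescue as 100 × (construct survival − vector survival) / (full-length survival − vector survival). Report its uncertainty so that readers know how much weak activity you could have missed.
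3. Present the abundance, localization and binding data beside the survival curves, with the endpoints marked on a domain diagram.
4. Align the domain with its homologs and use the structure to choose conserved surface positions. Avoid buried residues, whose replacement is more likely to unfold it.
5. Replace the chosen residues with alanine, singly or in short clusters, in the full-length protein.
6. Put these mutants through the same survival, abundance, localization and binding assays. Those that lose rescue while passing the other checks identify candidate functional surfaces.

You can write that the N-terminal domain is required for this protein to support ultraviolet survival under the conditions tested. There is no reason to make longer deletions, which would only remove the last of the linker and then damage the core.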